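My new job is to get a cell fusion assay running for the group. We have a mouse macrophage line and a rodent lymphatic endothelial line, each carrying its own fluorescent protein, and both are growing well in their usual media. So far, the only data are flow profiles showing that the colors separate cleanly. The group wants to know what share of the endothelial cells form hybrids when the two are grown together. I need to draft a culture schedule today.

Hybrid counts in these co-cultures depend heavily on serum. If I keep feeding with 10% serum, I can expect a couple of percent double-positive cells at most, whereas withdrawal can bring that into the tens of percent. I will therefore use serum only for overnight attachment, wash three times with calcium- and magnesium-free DPBS, and allow five days in low-glucose DMEM with 1% BSA and no growth factors. My readout will be double positives as a percentage of live, single, endothelial-labeled cells. Engulfment of starved cells can inflate it, so I also need microscopy.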